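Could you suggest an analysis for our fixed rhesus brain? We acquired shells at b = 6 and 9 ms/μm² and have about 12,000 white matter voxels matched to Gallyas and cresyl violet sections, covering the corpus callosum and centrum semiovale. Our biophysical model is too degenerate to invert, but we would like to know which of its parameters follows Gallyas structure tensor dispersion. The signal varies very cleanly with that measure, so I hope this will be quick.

Your clean trend probably contains myelin density too, because staining tends to fall where fibres disperse. Dispersion preserves the spherical mean, and that is nearly all that distinguishes it from extra-axonal space replacing axons. Expect replacement to win unless you adjust.

1. Check the correlations among area fraction and dispersion from both stains. Then, crucially, use all four, centred, in one regression of the per-shell l=0 and l=2 invariants. Its intercept is the baseline.
2. Scale the Gallyas dispersion coefficients by that metric's 0.1th to 99.9th percentile range to get Δy. Bootstrap voxels for its covariance C.
3. Perturb around 20,000 plausible parameter sets, swapping fractions pairwise, to learn baseline-dependent derivative means μ and covariances Σ.
4. Evaluate Δy ~ N(aμ, a²Σ + C), integrate over a in both directions, and normalise.
5. Inspect the winner's predicted pattern and chi-squared distance, since a bad match can score highly.

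Cresyl violet dispersion cannot stand in for Gallyas dispersion. Support for this approach is still slim, so show the unadjusted answer alongside for comparison.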